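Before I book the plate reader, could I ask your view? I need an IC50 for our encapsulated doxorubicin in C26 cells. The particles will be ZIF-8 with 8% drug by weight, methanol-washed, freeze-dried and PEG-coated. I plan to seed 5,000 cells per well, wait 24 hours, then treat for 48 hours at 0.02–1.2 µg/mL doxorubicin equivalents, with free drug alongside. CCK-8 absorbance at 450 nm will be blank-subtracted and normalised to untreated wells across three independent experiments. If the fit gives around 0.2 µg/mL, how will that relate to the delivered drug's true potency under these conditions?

My first thought is that ZIF-8 dissolves in acidic compartments and releases zinc, so the carrier could kill cells and flatter the drug. I need to see how much is actually present. At 8% loading, 0.2 µg/mL doxorubicin means 2.5 µg/mL of particles, of which about 2.3 µg/mL is carrier. ZIF-8 is about 29% zinc, so complete dissolution would give roughly 10 µM. The top dose is 15 µg/mL of particles, or roughly 60 µM zinc.

In serum-containing medium, I would expect substantial ZIF-8 toxicity at roughly a few tens of µg/mL, depending on the line. The carrier might therefore add something at the highest dose, where doxorubicin should already have removed most of the signal. To move the midpoint appreciably, it would have to harm C26 cells at about a tenth of that usual toxic range, which seems unlikely. Empty PEG-coated particles at matched concentrations would document this.

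I also wonder about colour, since doxorubicin absorbs at 450 nm. However, 0.2 µg/mL is only about 0.35 µM, which contributes a few thousandths of an absorbance unit against an untreated signal of around one. Scattering from so few particles should be similarly negligible. The dose range also brackets the expected midpoint well, running from tenfold below to sixfold above it.

I would therefore take a fit of around 0.2 µg/mL, or about 0.35 µM doxorubicin equivalents, as a fair estimate of the delivered drug's potency in this 48-hour assay, with little inflation from the carrier. It reflects uptake and release over that period and can be compared directly with your free-drug curve. I would go ahead and book the reader.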